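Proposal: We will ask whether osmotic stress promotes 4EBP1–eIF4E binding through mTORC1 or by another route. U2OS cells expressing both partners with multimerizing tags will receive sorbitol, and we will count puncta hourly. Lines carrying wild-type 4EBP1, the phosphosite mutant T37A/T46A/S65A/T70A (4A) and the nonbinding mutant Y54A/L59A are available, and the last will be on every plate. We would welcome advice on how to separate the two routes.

Review: Many readers will fear that shrinking cells simply aggregate the tags, but your nonbinding line should expose that.

My concern is that separating routes requires closing one completely, and it is tempting to let a modest modification stand for closure. Whatever still gets through is then assigned to the other route. In neural circuit tracing, for example, a receptor meant to be silent outside selected cells probably leaks enough to let the tracer in directly, and those cells are mistaken for ones labelled across a synapse.

If you chose 4A to close the mTORC1 route, any remaining regulation would be your leak. Sorbitol could raise its puncta entirely by inhibiting mTORC1, and you would report a second pathway that doesn't exist.

The 4A reporter can in fact gain puncta when mTORC1 is inhibited, probably through sites not yet mapped. The evidence across labs is mixed, so please add a pilot. Build a version with every 4EBP1 serine and threonine converted to alanine, and treat it, 4A and wild type with vehicle or 50 nM Torin1 for twelve hours. At matched fluorescence, score the percentage of cells with more than ten puncta, using about 50 cells in each of three replicates. Call a construct uncoupled only if both scores are equally high. Since a saturated reporter may be unable to show a further rise, also blot endogenous phospho-S6K and phospho-4EBP1 under sorbitol before assigning a route.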